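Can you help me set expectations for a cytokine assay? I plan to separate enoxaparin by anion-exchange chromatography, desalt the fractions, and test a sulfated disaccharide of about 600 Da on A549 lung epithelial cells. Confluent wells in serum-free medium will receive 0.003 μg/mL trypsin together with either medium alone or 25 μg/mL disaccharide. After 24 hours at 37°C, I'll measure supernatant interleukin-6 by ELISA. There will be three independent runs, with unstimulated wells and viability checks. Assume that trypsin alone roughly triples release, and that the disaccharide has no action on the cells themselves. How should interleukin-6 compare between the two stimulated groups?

If the disaccharide does nothing to the cells, I need some other route for it to change the result, such as disabling the trypsin, bringing in a contaminant, or hiding interleukin-6 from the ELISA.

I'll start with trypsin. At roughly 24 kDa, 0.003 μg/mL is about 0.13 nM, while the disaccharide is about 42 μM. That is an excess of around 300,000-fold, and trypsin is a basic protein, so binding deserves a thought. But occupancy depends on affinity, and the excess alone tells me little. I would need a dissociation constant in the tens of micromolar or lower, and the binding would have to block catalysis. A disaccharide has only a few charges and lacks the extended contacts that let long heparin chains grip proteins in physiological salt. Trypsin's specificity pocket also favors positively charged groups. Nor is there an indirect route through antithrombin, since the medium is serum-free and the fragment is too short to activate it. Substantial inhibition seems unlikely.

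Next I consider salt from the chromatography, because a 600 Da sugar is awkward to desalt. Even if an equal mass of sodium chloride came along, it would add only about 0.4 mM to medium already containing over 100 mM. It would take gross desalting failure to matter, which a conductivity check would reveal.

Could it mask interleukin-6? That cytokine can bind heparin, but so short a fragment should compete poorly with high-affinity antibodies, particularly after sample dilution. I would not expect a meaningful loss of signal.

I therefore expect about the same interleukin-6 in both stimulated groups, each roughly three times the unstimulated level, with a treated-to-control ratio near one. A clear, reproducible decrease with preserved viability would make me question the assumption that the disaccharide has no cellular action, after confirming trypsin activity and ELISA recovery.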